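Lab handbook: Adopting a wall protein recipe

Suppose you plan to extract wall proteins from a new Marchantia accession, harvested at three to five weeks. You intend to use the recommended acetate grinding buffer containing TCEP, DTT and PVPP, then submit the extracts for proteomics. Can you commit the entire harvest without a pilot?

Run a pilot, since your material may behave differently.

1. Use your oldest tips. Five-week tips at pH 4.6 brown severely despite DTT, and 10DG desalting cannot clear the extracts.
2. Grind duplicates in 20 mM DTT and 1% PVPP, with and without 10 mM TCEP. The complete recipe gives usable extracts, but TCEP's individual contribution is unconfirmed.
3. Set each buffer to pH 4.6 before use, because TCEP hydrochloride adds acid.
4. Compare salt extracts, accepting light brown. Adopt a pale condition with adequate yield and reproducible SDS-PAGE bands.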